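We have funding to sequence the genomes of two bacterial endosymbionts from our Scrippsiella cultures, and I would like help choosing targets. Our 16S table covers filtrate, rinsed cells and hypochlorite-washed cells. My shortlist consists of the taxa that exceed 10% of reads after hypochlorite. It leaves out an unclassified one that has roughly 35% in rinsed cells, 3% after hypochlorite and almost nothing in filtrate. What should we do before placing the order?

Ordering from that shortlist could exclude the very endosymbiont you want. An intracellular bacterium can shrink from a third of reads to a few percent after hypochlorite, perhaps because its DNA is damaged inside the host or because much of its population is an extracellular stage.

First, rebuild the shortlist from taxa enriched in rinsed cells relative to filtrate. Restore the omitted taxon, recording both percentages and the status "closely associated, location unresolved."

Next, place the candidates in a phylogenetic tree and prioritize any within obligately intracellular groups, such as chlamydiae. Run 18S sequencing in case a contaminating protist is their host.

Most importantly, image the candidates before spending the money. Use fluorescence in situ hybridization with specific probes and antisense controls, and look through orthogonal confocal sections of many cells, since carriers may be a minority. Choose taxa that you see inside.

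The basis for this warning is limited, and your alga may behave differently. Bleach also depletes ordinary surface bacteria, so the restored taxon remains only a candidate until then.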